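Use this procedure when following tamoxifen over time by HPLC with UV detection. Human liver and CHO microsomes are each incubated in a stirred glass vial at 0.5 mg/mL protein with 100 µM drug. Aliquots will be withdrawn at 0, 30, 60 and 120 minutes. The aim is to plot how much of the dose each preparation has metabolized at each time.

The customary shortcut is to subtract one cofactor-free curve from every reaction curve. However, liver and CHO microsomes differ by tens of percentage points in non-metabolic tamoxifen loss, so the subtraction can draw a convincing curve where no metabolism occurred.

1. Prepare replicate vials with and without NADPH for each preparation, plus a microsome-free blank, so that each background is measured. This is existing practice, still awaiting direct comparison with the shortcut.
2. Sample and extract all vials identically, so that paired vials differ only in cofactor.
3. At each time, calculate 100 × (parent without NADPH − parent with NADPH) / parent added within each preparation. Differences within scatter are unresolved.
4. Plot measured concentrations against the nominal dose too, because the loss persists.
5. When background or scatter rivals depletion, quantify metabolites against authentic standards, less any in the matching control. Treat totals as minimums and verify product recovery before comparing.
6. Keep separate controls unless recoveries are shown to match. With only an unchecked, borrowed curve and no metabolite data, plot recovered parent and make no turnover estimate.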